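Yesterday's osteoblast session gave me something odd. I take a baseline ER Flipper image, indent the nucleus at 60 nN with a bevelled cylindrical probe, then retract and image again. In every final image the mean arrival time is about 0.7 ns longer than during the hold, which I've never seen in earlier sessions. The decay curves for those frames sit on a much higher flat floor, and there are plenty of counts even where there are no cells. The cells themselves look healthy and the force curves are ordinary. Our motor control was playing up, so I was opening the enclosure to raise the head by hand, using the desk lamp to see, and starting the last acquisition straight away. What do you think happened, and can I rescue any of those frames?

Light from the desk lamp or room almost certainly reached the detector. It is uncorrelated with the laser pulses, so it produces a flat floor and counts outside cells. Those photons average around the middle of the timing window, pulling the mean arrival time later.

You can probably rescue frames where the decay still stands well above the floor. Pool the raw photons within each cell's ER mask and run your usual reconvolution fit with a free constant background. Check that background against a cell-free region of the same frame, scaled by pixel count. Refit the baseline and hold images identically, and compare intensity-weighted fitted lifetimes. Don't just subtract 0.7 ns, because the bias depends on brightness and there may be a real change underneath.

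To test the correction, add a comparable simulated Poisson background to a clean baseline decay and see whether you recover its lifetime to well within your expected effect. Drop frames where that fails or the detector was near its count rate limit. If you only saved mean arrival images, I'd exclude the final frames. Your baseline versus hold comparison still stands either way.

Next time, close the enclosure and switch off the lamp before acquiring, with a fixed delay after retraction. A few seconds with the laser off will confirm that you're back to normal dark counts. Shutter the detector whenever you open up, since bright light can damage it.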